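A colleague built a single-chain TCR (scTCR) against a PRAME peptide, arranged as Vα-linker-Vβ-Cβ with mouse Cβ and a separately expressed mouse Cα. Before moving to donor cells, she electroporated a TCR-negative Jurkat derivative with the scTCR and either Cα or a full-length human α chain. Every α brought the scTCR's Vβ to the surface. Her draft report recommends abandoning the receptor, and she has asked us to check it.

The report's conclusion is premature. Almost any α will rescue this kind of scTCR when neither has anything else to pair with. A donor T cell contains β chains that capture α, and the supplied Cα competes for the scTCR. Adding β alone can lower the signal severalfold, so the decision must rest on what survives competition. We recommend the following work.

First, make a CDR3α point mutant and verify that, with Cα, it reaches the surface without binding cognate multimer. If intact parental α restores binding, its Vα has replaced the scTCR's own, an event that could create new specificities. The original construct cannot reveal this, because it also binds after simply borrowing a constant domain.

Second, express each version alone, with Cα, with α, with α and full-length β, with α and Cα, and with all three. Use the parental α and several unrelated human ones, remembering that mouse or murinized α exaggerates pairing with mouse Cβ. Take a nonparental β from another Vβ family.

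Third, stain for the scTCR's Vβ and with multimer. CD3 also reports ordinary αβ receptors, and Vβ stops distinguishing mispairs once Cα is present. Subtract the scTCR-only Vβ signal from both the α-plus-β signal and the Cα signal, then divide the former by the latter. This index is unvalidated, so judge it against replicate scatter. She wants a low value, little restored binding by the mutant, and strong binding by the original when α and Cα are both present.

Finally, compare mutant plus parental α against mutant plus Cα in primary T cells, where residual replacement may still appear. Test function with titrated peptide and naturally processed antigen, since saturating peptide magnifies the effect.

If mispairing persists, she should try a disulfide between Vα and the linker's C-terminal end, although Cα borrowing may remain. The supporting evidence is thin, and passing would not establish clinical safety.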